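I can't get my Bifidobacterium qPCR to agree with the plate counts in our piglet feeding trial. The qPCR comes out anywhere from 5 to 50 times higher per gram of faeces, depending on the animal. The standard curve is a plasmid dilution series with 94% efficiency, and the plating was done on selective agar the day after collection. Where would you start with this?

I'd start with the overnight delay. Bifidobacteria lose culturability with oxygen exposure and selective agar suppresses stressed cells, while qPCR counts them dead or alive. That could easily vary between animals.

Split several fresh samples, plating within two hours and again the next day, with qPCR on both. Use prereduced diluent with 0.05% cysteine, disperse clumps thoroughly, and incubate anaerobically for 72 hours. If fresh plating narrows the gap, adopt it.

Next, check the steadier biases. A 16S target typically has two to five copies per genome, and supercoiled plasmid can inflate estimates severalfold despite good efficiency, so linearise it. Confirm that both methods use wet weight.

If a large gap remains, sequence the amplicon to check specificity and try another medium. Some excess is normal, so report gene copies and CFU separately.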